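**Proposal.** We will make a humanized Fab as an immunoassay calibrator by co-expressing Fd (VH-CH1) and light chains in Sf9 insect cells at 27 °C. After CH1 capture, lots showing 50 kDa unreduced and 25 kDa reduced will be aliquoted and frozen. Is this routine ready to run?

**Review.** Acceptance relies on migration alone, which merges any species that happen to move alike. On native gels, for example, the enzyme SOD1 tagged with green fluorescent protein overlaps mouse cells' own SOD1 and gets credit for its activity. Your bands could likewise include self-paired Fd, overstating the calibrator's Fab content.

Some humanized heavy chains escape the chaperone BiP in CHO cells and are secreted as disulfide-linked homodimers, even with light chain present. They pass for Fab on CH1 resin, gels, light scattering and melting curves. For Sf9 this is only a suspicion, but please add non-reduced intact LC-MS before approval. Search for Fd–light, Fd–Fd and light–light masses, and assign a calibrator value only after pairing is confirmed.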